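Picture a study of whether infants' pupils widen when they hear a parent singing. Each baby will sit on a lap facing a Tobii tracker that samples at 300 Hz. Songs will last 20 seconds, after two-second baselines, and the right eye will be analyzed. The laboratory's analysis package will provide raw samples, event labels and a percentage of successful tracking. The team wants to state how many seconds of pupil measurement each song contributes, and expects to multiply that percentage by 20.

Start from how the record is made. A tracker running at f samples per second for T seconds has fT opportunities to measure the pupil. That gives 6,000 per song and 600 per baseline.

At each opportunity, the right eye yields a usable diameter, a sample labeled as a blink, or some other missing value. Only the first kind measures the pupil. If n samples have a positive diameter and no blink label, then:

coverage = n/(fT), and measured seconds = n/f.

The team's multiplication gives this answer only if the package's percentage equals coverage. If blink time is credited as success, every second so labeled inflates the result.

This happens in head-free SMI RED250 recordings with BeGaze. Long gaps there are labeled as blinks, and a trial with a nearly perfect ratio can lack about a third of one eye's signal. It remains an open question for this infant setup, where the same accounting would exaggerate the data behind each song.

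The procedure follows. If the package computes its percentage from raw right-eye samples, treating blinks and zeros as missing, use it as coverage. Otherwise, count n before smoothing or interpolation in every song and baseline, and find the longest blink in each.

When the discrepancy amounts only to blinks of a few hundred milliseconds, keep normal screening and blink removal. When it is large, or blinks last seconds, try the RED250 settings first. Screen at 80%, reject songs with a blink above 5,000 ms, and review coverage for accumulated gaps. Reject baselines with a blink above 500 ms or under 0.8 valid seconds, which is 240 samples here. Delete zeros, blinks and 100 ms on each side of blinks. Report the remaining seconds and the losses under each rule.

*"Has anyone worked out why the SMI system takes a long gap for a blink?"*

The leading guess is that its blink detector sets no maximum duration, but that is unconfirmed. The formula for coverage does not rely on it, so base each song's seconds on valid samples.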